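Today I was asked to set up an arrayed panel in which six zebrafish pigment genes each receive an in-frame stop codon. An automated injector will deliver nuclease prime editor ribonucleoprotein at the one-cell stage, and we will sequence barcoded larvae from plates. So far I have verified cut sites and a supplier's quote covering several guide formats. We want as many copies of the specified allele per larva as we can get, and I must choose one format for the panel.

Most people would start with springRNAs, since the editor already breaks both strands, and then pay for abasic spacers to stop scaffold read-through. That reasoning comes from human cell culture. In embryos the spacer removes many scaffold-bearing products with no detectable gain in correct ones, and automating the injection gives me no reason to expect otherwise.

I would rather spend the money on homology arms, which should give severalfold more exact alleles, probably by annealing at the second junction. Each pegRNA extension will run from the scaffold through about 13 nt of homology template, then the stop codon's reverse complement, then 10–13 nt of primer-binding site. I will get the ends protected and keep the plates at 32°C.

My plate summary must rank designs by exact reads divided by total reads. If it leaves out unedited reads, a guide could win just by making fewer mistakes. These expectations rest on only a few loci, so I will check about ten individuals per gene before running the full panel.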